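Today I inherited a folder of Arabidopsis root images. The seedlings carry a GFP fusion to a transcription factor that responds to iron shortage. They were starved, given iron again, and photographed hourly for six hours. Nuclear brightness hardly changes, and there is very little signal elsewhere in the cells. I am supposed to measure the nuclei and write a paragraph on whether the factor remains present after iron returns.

Images like these arise when light is collected from mature GFP, whatever it is attached to. A stable factor would produce them, but so could a degraded factor whose protease-resistant tag stayed in the nucleus. Free GFP commonly passes through nuclear pores, though apparently not equally well in every organism, so I will image a GFP-only line before leaning on the dark cytoplasm.

What I need most is an anti-GFP Western blot of roots frozen at each imaging time. I will extract cold with protease inhibitors, load about 20 µg per lane, and retain everything down to free GFP at 27 kDa. Untagged roots, a little GFP-only extract and a stable fusion will be my controls.

For each unsaturated lane, I will divide the full-length signal by all GFP-specific signal. A consistently high ratio supports using the images. A falling ratio means I must use the loading-normalized full-length band, with nuclear fractions for nuclear amounts.

Today's paragraph can say only that fluorescence persisted and that the factor itself may have decreased.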